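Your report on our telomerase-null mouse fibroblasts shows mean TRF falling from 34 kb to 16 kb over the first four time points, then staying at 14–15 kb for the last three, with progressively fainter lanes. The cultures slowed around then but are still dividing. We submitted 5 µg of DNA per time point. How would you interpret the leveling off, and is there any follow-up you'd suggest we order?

The likeliest explanation is that the telomeres are still shortening, but TRF is nearing its floor. Mouse subtelomeres have few restriction sites, so fragments carry roughly 10 to 15 kb of nontelomeric DNA (C57BL/6 with HinfI, so yours may differ). As repeats run out, lanes fade while size barely changes. Arrest of cells with critically short ends also flattens the mean. Slower growth means less shortening per time point too, so replot against population doublings.

Submitting 5 µg doesn't guarantee equal loading or transfer, so first have us review the stained gel and DNA integrity, and rerun the series if those are uneven. We can then plot mean TRF against total signal across equally loaded lanes on one gel. If linear, the intercept at zero signal estimates the subtelomeric length to subtract.

Recombination-based maintenance (ALT) is also possible, although it usually gives a broader smear with some very long fragments.

I'd order metaphase Q-FISH on an early culture, one from time point four and the latest. It needs dividing cells and reveals signal-free ends and fusions, which should increase if erosion is continuing. Add a C-circle assay if growth recovers or very bright telomeres appear. If you only have DNA, pair that assay with a telomere dot blot normalized to total DNA. For absolute lengths in the late samples, choose nanopore telomere sequencing, since subtraction is unreliable this near the floor. Meanwhile, freeze cells at each passage, since an emerging clone can quickly take over.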